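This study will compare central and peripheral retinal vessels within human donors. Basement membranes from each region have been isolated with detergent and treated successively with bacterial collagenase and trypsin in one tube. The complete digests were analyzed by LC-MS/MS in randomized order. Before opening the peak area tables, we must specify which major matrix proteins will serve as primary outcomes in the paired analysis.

Include collagen IV as a primary outcome, using an ordinary tryptic search. Excluding it because collagenase fragments escape identification would confuse poor coverage with weak signal. In retinal vessels, expect roughly a sixth of matrix peak area.

For each region, calculate 100 × summed collagen IV area / total matrix area, omitting cellular proteins, then take within-donor differences. Check that α1:α2 is near 2:1. Because supporting evidence is sparse, derive tolerances from replicate injections. Investigate weak signals by reviewing solubilization and peptides from the collagenase-resistant NC1 domains.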